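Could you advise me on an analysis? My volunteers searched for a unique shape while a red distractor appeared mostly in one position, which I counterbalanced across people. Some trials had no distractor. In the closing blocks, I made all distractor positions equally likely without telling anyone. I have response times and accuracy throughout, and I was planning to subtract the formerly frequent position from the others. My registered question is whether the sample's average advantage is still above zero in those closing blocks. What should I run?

Take each volunteer's mean correct response time in the closing blocks for distractors at the formerly rare positions, subtract the mean for the formerly frequent position, and test those differences against zero. A one-sample t test does it, just as you planned.

This subtraction causes trouble when it is used to rank people or is correlated with another ability. People who are captured more strongly have more to suppress, and a handful of extreme scorers can make the ranking seem stable. Such work needs adjustment for capture, measured against no-distractor trials, and reliability estimates with bivariate outliers removed.

Your registered question concerns the sample's average, though. A mean advantage can be firmly established even when individuals' rankings are unstable, so neither precaution is required.

Apply your registered trial exclusions, look at the distribution of differences, and report the mean in milliseconds with its 95% confidence interval. Compare accuracy in the same way to check for a speed–accuracy trade-off. An interval wholly above zero supports the conclusion that the bias outlasted the imbalance that produced it.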